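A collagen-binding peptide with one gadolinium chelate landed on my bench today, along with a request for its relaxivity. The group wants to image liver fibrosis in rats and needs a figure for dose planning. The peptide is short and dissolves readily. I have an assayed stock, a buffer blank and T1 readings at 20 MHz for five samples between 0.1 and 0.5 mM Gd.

I need a wider series first. Even soluble peptides may self-associate and tumble more slowly, perhaps doubling r1, so my five points could look straight yet overstate the dilute value. The evidence is limited, so I will test this compound from about 0.02 to 2.5 mM Gd, replicating the blank and weakest samples. For each, I will calculate r1 = [1/T1 − 1/T1(buffer)]/c, using seconds and mM, and plot it against log concentration. Constant values justify one slope. If they climb, the group gets the curve, with any dilute plateau marked for dose planning.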